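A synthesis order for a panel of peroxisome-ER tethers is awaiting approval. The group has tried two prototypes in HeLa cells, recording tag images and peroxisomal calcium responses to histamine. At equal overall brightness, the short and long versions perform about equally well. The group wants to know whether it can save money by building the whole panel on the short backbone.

Start from what produces a response. As rough bookkeeping, write

R = F(N, E × f, p, g),

where N is native contact, E is expression, f is the fraction of tether on peroxisomes, p is their position, and g is the gap.

A linker can change f, p and g together. Fixing E therefore leaves three explanations open. Measure E × f directly as peroxisomal tag signal, measure p as distance from the nucleus, and compare cells where both overlap.

Next, a large N may sustain R with either prototype. Lower N with ACBD5 siRNA, confirm depletion and detachment, and keep a control-siRNA arm. Include a non-bridging construct in both arms to define rescue. For each independent transfection, calculate

I = (R_long − R_short)_depleted − (R_long − R_short)_control.

Test I against zero, inspecting baselines and peaks as well as rises. Order the short backbone only if its rescue is adequate.

This reasoning rests on sparse evidence, so pilot it. Assigning any difference to g requires gaps measured by electron microscopy, with targeting, position, contact extent and cytosolic responses comparable.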